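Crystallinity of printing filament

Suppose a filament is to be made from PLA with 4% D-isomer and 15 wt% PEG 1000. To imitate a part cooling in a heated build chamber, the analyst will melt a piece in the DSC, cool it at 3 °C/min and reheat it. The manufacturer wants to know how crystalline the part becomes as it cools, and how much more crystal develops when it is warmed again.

Converting heat to crystallinity requires knowing the crystal form. A cooling peak below 100 °C and an exotherm just before melting are customarily taken to mean the less ordered α′. Yet low-D-isomer PLA with about 15 wt% PEG 1000, cooled at 10 °C/min, shows both signs and crystallizes as α. Applying the smaller α′ enthalpy there exaggerates the cooling crystallinity by a factor of about 1.3. This filament differs in grade and rate, so its form has to be measured.

1. Prepare references by crystallizing neat PLA at about 85 °C for α′ and 140 °C for α.

2. Run the intended cooling program on the filament and take the specimen out without reheating it. Record an X-ray pattern at room temperature, and match its (110)/(200) and (203) positions to the references. This step decides the enthalpy.

3. Cool and reheat a second specimen. Extrapolate the melt baseline and integrate from the melt to temperature T (°C). Divide by the PLA mass, here 85% of the sample, to obtain the heat H.

4. Calculate cooling crystallinity as H/Δh, using the matching expression in J/g:

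Δhα = 45.7 + 0.74T − 0.0011T²

Δhα′ = 20.9 + 0.74T − 0.0011T²

5. Assign reheating separately. If cooling gave an α fraction Xα, one practical scheme keeps it fixed and attributes extra heat, up to any pre-melting exotherm, to α′. With H now taken from the reheating scan, the gain is (H − XαΔhα)/Δhα′. The accuracy of this split has not been established, so call the gain an estimate. If cooling gave α′, take α′ as the working assumption for reheating too.

Give the manufacturer a single cooling crystallinity when the pattern clearly matches one reference. When it is mixed, unclear or unavailable, report the α result as the lower bound and the α′ result as the upper.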